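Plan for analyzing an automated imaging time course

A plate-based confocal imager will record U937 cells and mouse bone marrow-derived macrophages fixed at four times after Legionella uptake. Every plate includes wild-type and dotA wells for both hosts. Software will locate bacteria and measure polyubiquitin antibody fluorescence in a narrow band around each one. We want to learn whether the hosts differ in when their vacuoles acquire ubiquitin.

The obvious pipeline applies one ring detector to every well and plots percent positive over time. That is usually adequate, with about 55–80% of wild-type vacuoles positive once recruitment is established. However, the antibody labels cytosol too, and software can miss a rim in bright surroundings. Experience with U937 varies among labs, so we will verify detection before comparing curves.

1. At fixed, unsaturated settings, we will calculate contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. This is a guide with no validated cutoff.
2. If wild type separates clearly from the dotA negative control in each host, we will keep the intact-cell data, scoring at least 100 vacuoles per replicate with a dotA-based threshold.
3. If cytosol swamps the positive control, we will repeat both hosts using gentle, detergent-free breakage in cold isotonic buffer with protease and deubiquitinase inhibitors. Postnuclear supernatants will be spun onto coated glass, fixed, and stained.
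4. We will then count only membrane-marked vacuoles, confirming that dotA stays negative and the dimmer host scores as before.

A gap that closes after isolation will be attributed to probable masking.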